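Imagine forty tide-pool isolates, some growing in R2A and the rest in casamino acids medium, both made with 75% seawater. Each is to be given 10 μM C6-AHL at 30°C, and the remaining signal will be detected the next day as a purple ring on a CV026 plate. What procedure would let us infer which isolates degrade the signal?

Most people would spike the cultures and count missing rings. But each ring reflects both cells and liquid, and these media can abolish it within a day by themselves. Degraders and inactive isolates then look identical.

To see the cells' contribution, we must replace the liquid. Pellet 24-hour cultures, discard the medium, and shake the cells overnight at 30°C in 0.5 mL of 1× phosphate-buffered saline with 10 μM C6-AHL. Incubate that solution without cells too, and plate all supernatants. Only when the cell-free ring is strong should you count missing rings as hits.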